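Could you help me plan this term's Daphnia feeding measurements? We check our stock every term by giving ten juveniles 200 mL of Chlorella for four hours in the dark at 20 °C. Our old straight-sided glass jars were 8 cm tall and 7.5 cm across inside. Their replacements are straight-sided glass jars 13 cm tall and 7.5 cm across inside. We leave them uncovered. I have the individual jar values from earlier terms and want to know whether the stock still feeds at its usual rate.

You can use the replacements with your existing protocol and compare the results directly with your records.

A change of jar deserves a moment's thought, because cladocerans tend to swim more slowly and clear less when the same volume stands in a deeper, narrower column. Good oxygen levels and grazer-free controls do not remove that effect, so such a change would call for running both shapes side by side. What counts, though, is the depth of the water divided by the internal diameter. Both of your jars are 7.5 cm wide, so 200 mL stands about 4.5 cm deep in each and the ratio stays at 0.60. The extra height is just glass above the waterline.

1. Collect juveniles of the same age and body length as in earlier terms, and give them the usual pretreatment.
2. Prepare one batch of Chlorella at your standard starting density, and dispense 200 mL into each of twelve jars.
3. Add ten animals to each of six jars, and leave the other six as controls.
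4. Randomise their positions and incubate for four hours in the dark at 20 °C. Give every jar the same gentle, intermittent mixing that you normally use.
5. Confirm that the animals are alive, remove them, resuspend the algae and count a sample from each jar.
6. Calculate clearance as V × ln(Cc/Cg)/(Nt), where Cc is the mean final control density and Cg is the final density in a grazed jar. With a volume V of 200 mL, N of ten animals and t of four hours, this becomes 5 × ln(Cc/Cg) mL per animal per hour.
7. Compare the mean and its confidence interval with your earlier values, allowing for ordinary variation between terms.

If the rate is unusual, look into the condition of the animals and their food as you normally would.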